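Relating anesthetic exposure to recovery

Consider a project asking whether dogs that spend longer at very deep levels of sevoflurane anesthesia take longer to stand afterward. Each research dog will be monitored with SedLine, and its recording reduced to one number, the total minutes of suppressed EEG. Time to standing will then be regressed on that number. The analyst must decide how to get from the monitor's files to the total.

The most consequential choice is which intervals to count. SedLine can mark a dog's heavily suppressed EEG as artifact when muscle activity is low. Filtering on artifact can therefore shorten the totals of deeply anesthetized dogs and distort the regression. Counting flags as suppression also fails, because movement raises them and suppression may go unflagged.

Begin by identifying flat and continuous raw EEG in each dog, and compare artifact while muscles are quiet and leads untouched. Flags that repeatedly come and go with flattening show that filtering would lose deep time. High artifact throughout calls for checking electrodes and interference, while low artifact throughout means suppression is unflagged.

Next, review trace, suppression ratio and muscle activity jointly. Accept true suppression regardless of its flag. Reject confirmed electrode faults and intervals of movement with high muscle activity and unsuppressed EEG.

Add up the durations of the accepted suppressed periods, timing them from the raw trace where the monitor gives no usable value. Report unreadable time separately, and enter the reviewed total in the regression.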